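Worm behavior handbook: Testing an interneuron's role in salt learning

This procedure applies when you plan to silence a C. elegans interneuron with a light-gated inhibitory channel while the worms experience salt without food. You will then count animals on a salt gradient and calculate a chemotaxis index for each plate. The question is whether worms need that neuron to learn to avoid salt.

The customary test uses the brightest light available, but a null there applies only to that dose. In two fly mushroom body cell types, learning effects are sometimes detectable in dim light and undetectable in the brightest. Whether worms share this problem is unsettled, so check your neuron.

1. Condition separate groups at three intensities, including a low and a high one. The extra plates can reveal an effect that one setting misses.
2. Illuminate opsin-free genetic controls at each intensity, since light itself can alter behavior.
3. Confirm that the worms crawl normally, because the index depends on movement.
4. Note irradiance at the agar surface, pulse pattern and duration, because dial settings do not transfer between rigs.
5. Test the genotype-by-dose interaction before saying intensities differ, since one significant comparison does not show that. Repeat a lone effect with new worms.
6. Present all three results. Count a confirmed effect at any intensity as a contribution. If all are null, withhold the word "dispensable" until you have shown that the channel silences the cell.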